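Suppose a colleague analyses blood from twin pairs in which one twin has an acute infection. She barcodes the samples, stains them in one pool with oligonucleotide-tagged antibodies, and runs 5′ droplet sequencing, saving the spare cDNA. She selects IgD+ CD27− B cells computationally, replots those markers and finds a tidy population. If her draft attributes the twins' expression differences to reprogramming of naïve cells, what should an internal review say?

Make receptor libraries from the saved cDNA before keeping that conclusion. Begin with a few pairs, and list the isotype and mutation count of each heavy chain in the selected population. Use the twins' memory cells as positive controls. Unswitched receptors can belong to memory cells, and sparse mutations are not decisive.

The tidy plot follows automatically from the selection and says nothing independent about identity. When human blood is gated on antibody tag counts, memory cells can make up a substantial minority of this population, and infection can change their share. Neither twin matching nor pooled staining rules that out. Experience is mixed across laboratories, with fluorescence sorting apparently much cleaner, so she needs her own measurement.

Only demonstrated contamination would justify piloting further CD20, CD24 and CD21 gates, after a staining review. Their benefit is partial and shown only computationally, they reduce recovery, and disease confounding may survive them.

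If the infected and healthy twins differ in contamination, she should withhold the word "reprogramming" until the result holds in individually verified naïve cells.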